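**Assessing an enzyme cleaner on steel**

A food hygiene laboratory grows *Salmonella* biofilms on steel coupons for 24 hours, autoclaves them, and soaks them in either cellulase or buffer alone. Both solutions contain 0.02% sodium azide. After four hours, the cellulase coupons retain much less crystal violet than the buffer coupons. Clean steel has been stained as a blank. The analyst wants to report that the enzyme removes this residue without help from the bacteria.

That reading is sound. Doubt arises with living biofilms, which can stay responsive in preservative azide and may need about 6%, confirmed by a luminescence titration, to fall silent. These coupons were autoclaved, so no cellular response is possible and the azide dose is irrelevant to the conclusion. Subtract the clean-steel blank from both readings, then calculate percent remaining as 100 × cellulase absorbance / buffer absorbance. Report the loss as direct enzymatic removal of heat-treated residue, with the variation among replicate coupons.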